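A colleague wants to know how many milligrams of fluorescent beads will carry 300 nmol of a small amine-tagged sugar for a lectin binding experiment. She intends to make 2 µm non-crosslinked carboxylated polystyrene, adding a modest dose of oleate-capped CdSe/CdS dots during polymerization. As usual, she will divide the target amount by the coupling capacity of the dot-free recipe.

Her calculation will call for too few beads. Dots added this way end up on or just below the surface, and she should expect about a third less coupling. Titration would falsely reassure her, because its total increases.

She needs the fluorescent batch's own capacity. She should activate a sample with EDC/sulfo-NHS, saturate it with the disulfide reporter N-APPA, wash, cleave with TCEP, and quantify the supernatant at 343 nm (ε = 8,000 M⁻¹cm⁻¹). A result of 25 nmol/mg, for instance, would call for 12 mg. Approve the plan with that measured capacity as the divisor.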